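Sixteen clusters of simulated probe molecules is what a pocket needs for FTMap users to call it a promising drug site. Today I read that this number, inherited from soluble proteins, excludes many real regulatory pockets in membrane receptors, probably partly because competing sites soak up the probes.

What strikes me is how easily someone could conclude that those receptors just have few pockets. A standard that suits one population can make another look impoverished.

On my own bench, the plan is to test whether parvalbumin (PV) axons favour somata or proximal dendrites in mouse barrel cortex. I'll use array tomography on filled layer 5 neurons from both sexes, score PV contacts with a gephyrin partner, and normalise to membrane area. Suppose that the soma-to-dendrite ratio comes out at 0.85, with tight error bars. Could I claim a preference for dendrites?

I would also be holding two populations to one standard without knowing that they meet it equally often. Detectable gephyrin is my sixteen clusters, and somatic synapses are my receptor pockets. The direction is a fact of this tissue: roughly 20–33% of somatic PV synapses show no gephyrin, against about 10% on dendrites. That depresses the ratio by some 10–25%, so perfectly equal densities could give me 0.85. I couldn't claim a preference.

The modellers can switch to ranking their weak scores, but ranking won't recover a punctum that I can't see. I need different evidence. I'll call a contact a synapse when the PV bouton holds synapsin and apposes GABA-A receptor α1 on the cell's surface, keeping gephyrin as an annotation. Using synapses identified by electron microscopy, I'll measure that rule's detection rate in each compartment. I'll claim a dendritic preference only if it survives subtracting false positives and dividing each count by its own rate.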